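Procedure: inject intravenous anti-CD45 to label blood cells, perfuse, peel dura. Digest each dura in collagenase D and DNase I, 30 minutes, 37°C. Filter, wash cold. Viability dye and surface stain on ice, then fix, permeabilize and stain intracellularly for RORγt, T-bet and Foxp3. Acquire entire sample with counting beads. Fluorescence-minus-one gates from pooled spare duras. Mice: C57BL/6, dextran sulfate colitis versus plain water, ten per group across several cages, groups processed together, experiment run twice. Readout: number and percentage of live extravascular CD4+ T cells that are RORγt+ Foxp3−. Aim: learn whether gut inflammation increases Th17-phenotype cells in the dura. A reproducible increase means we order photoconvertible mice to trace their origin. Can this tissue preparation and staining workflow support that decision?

Let's start with a Th17 cell in the living mouse. Colitis could put more of them in the blood, and the dural sinuses may hold blood even after perfusion. But those cells will carry the intravenous CD45 label and be excluded. Dural vessels are leaky, so antibody could reach some tissue cells too, though extra leak during colitis would shrink an increase rather than create one.

Then we peel, leaving some tissue behind and perhaps picking up a little skull marrow. That adds scatter to the counts, but you also have the percentage, and simply recovering more dura wouldn't raise that.

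The digest is where the cell could lose its identity, because if CD4 gets clipped off, it vanishes from your gate. I'd worry with dispase or trypsin, but collagenase D has low tryptic activity, and thirty minutes is mild. Some cells will die or stay on the filter. With the groups processed together, handling losses fall on both, and everything afterward is cold until fixation. There's also no restimulation step in which cells could die off or change phenotype, and half an hour is too short to expect a new RORγt program.

Could something else land in the gate? The dura has RORγt-positive gamma delta cells, but they're overwhelmingly CD4-negative, and innate lymphoid cells fall outside a T cell gate. The gut's RORγt-positive regulatory cells would be the convincing impostors, and Foxp3 removes them. Your fluorescence-minus-one gates come from dura, so they reflect the right tissue background.

Now, how many cells reach the detector? Suppose it's only twenty per mouse. Counting noise is then about 22%, and if variation between mice is 50%, the total only rises to about 55%. With ten per group, a doubling would be roughly three standard errors, although a subtle rise could be missed. Acquiring everything with beads makes the most of those events, and several cages and a second run protect against a cage or day effect.

What comes out is a measure of Th17 phenotype, which is what you asked for. It doesn't need to distinguish migration from local expansion, since that's the job of the photoconvertible mice.

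So yes, I'd run it as written and order the mice if the increase reproduces.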